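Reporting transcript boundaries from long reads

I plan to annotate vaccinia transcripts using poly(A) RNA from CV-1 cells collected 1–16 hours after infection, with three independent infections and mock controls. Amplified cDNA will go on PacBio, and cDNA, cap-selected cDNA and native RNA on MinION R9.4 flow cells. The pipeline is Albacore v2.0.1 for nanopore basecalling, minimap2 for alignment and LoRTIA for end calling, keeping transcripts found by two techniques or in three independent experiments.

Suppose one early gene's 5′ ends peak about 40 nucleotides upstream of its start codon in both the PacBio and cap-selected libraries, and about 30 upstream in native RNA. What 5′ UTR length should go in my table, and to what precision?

A ten-nucleotide shortfall in native RNA is about what the method should produce. The RNA passes through the pore 3′ end first, and when the motor protein releases the 5′ end, roughly the last 10–15 nucleotides slip through too quickly to be read. Your peak at 30 therefore fits a true start near 40 and gives no reason to annotate a second isoform.

Could Albacore be moving the boundary? Poor terminal basecalls can make minimap2 clip a few bases, but PacBio uses different chemistry and basecalling. Its agreement with the cap-selected nanopore library makes a ten-nucleotide software artefact at that position very unlikely.

The two cDNA libraries could also share a reverse transcription stop. However, cap selection disfavours truncated products, and if the RNA extended substantially farther, native reads should reach beyond the cDNA peak. They instead fall short by the expected amount.

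I would enter a 5′ UTR of about 40 nucleotides, using the modal PacBio and cap-selected coordinate. Treat it as good to a few nucleotides, roughly ±2–5, and report the observed peak width, since initiation itself can vary between neighbouring bases. List native RNA as supporting the same transcript with its expected 5′ truncation, and leave it out of the length calculation.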